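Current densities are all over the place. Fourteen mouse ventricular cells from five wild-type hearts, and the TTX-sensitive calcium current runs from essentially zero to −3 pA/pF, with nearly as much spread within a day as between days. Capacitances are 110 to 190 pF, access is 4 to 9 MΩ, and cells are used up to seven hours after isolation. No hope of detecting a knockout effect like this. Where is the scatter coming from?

If your pipette contains cesium or potassium, I'd suspect that first. Both flow out through sodium channels, so TTX subtraction gives calcium influx minus their efflux. The balance varies across the ventricle, and a cell with real calcium current can read zero. The within-day spread argues against differences between hearts, and your worst series resistance error is only about 5 mV.

These are the causes I'd check, in order:

- Outward current cancels the signal. Use an impermeant internal of (mM) 150 NMDG, 4 MgATP and 5 EGTA, brought to pH 7.3 with HCl.
- Cells really differ, partly by region. Take only the septum, where the current is relatively large. The left ventricular free wall mixes layers with different net currents.
- Availability differs between cells, because inactivation drifts negative after break-in. Use a 500 ms prepulse to −130 mV and measure at a fixed time, say five minutes after break-in. If the prepulse rescues the small currents, you have your answer.
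- Residual sodium inflates the large currents. Even tens of micromolar can contribute, so carryover from Tyrode's matters. Perfuse with sodium-free solution until the amplitude is steady, and check for NaOH and sodium salts in the recipes.
- Rundown or incomplete block distorts the subtraction. Any L-type current lost between traces looks TTX-sensitive. Test near −40 mV, apply 30 µM TTX by fast local perfusion, and subtract from the average of control and washout.
- Cells deteriorate during the day. Use them within about four hours of isolation.

Before recording again, plot your fourteen densities against time since break-in, time in sodium-free solution and time since isolation. Look at each cell's difference traces too, since a transient that turns outward at negative voltages suggests cesium or potassium efflux, and a sustained component suggests rundown or changing leak. Then, in three or four new cells with NMDG inside, alternate your usual holding potential with the prepulse for fifteen minutes, finishing with TTX and washout.

If the scatter persists, end each recording in 5 mM sodium and express the calcium current relative to that cell's sodium current. Report the density as well, because the ratio would hide a knockout effect on channel number. Raising calcium to 8 to 10 mM also helps if the small currents are near the noise. Use the new variance to size the study, with cells nested within hearts.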